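Dear Mira,

A hasty reader of a visual neuron's response to flickering bars might decide that its inputs all have the same shape. But each bar drives many overlapping inputs, and their sum hides differences in size or orientation that, in models, can produce a preference for one motion direction.

Similarly, thalamic cells can seem to ignore alternating current applied to the cerebellum when they actually fire at two opposite phases of it. Averaging the phases cancels the peaks. Both summaries erase differences among their ingredients.

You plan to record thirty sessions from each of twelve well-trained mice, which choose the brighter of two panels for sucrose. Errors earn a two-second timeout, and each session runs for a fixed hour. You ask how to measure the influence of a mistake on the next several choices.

An hour of choices also has ingredients that a summary could erase. Engaged and disengaged periods are your overlapping inputs, and they may pull oppositely, like the two peaks. A disengaged mouse keeps picking one side, and an expert makes few errors otherwise, so pooling can go beyond cancellation and report repetition in animals that switch when attentive.

Unlike spike phase, engagement must be inferred. Make that your primary analysis, using a hidden Markov model with a logistic choice rule in each state. Call states engaged when easy trials are rarely missed, then fit seven lags of history separately by state. Flat positive error weights, or repetition climbing with successive errors, warn that contamination remains. Because removing repetitive runs can itself create apparent switching, compare your weights with those from simulated state-switching mice without history effects, analysed identically.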